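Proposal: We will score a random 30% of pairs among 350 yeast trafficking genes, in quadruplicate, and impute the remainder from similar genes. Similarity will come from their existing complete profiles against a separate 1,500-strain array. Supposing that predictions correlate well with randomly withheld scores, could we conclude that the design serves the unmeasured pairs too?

Review: Sparse sampling followed by borrowing from neighbours made me pause. When resemblance is judged from patchy records, any two share few entries, and poor matches get chosen. That is probably why, at half coverage or less, crossing a random panel against every gene can beat scattering. Laboratories differ on this, so check it whenever a sparse screen must supply its own similarities.

Yours come from elsewhere. Every two genes are compared over 1,500 partners, however few new crosses you make, so a panel has no shortage of overlap to repair. The withheld pairs also fairly represent the unmeasured ones. Your conclusion would hold, at the accuracy observed. Scatter the crosses as proposed.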